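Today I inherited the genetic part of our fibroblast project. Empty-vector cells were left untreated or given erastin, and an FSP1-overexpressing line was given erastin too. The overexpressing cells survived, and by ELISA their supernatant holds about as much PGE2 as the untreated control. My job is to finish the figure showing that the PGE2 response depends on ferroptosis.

I am missing the FSP1 line without erastin. Ferrostatin-1 can reduce prostaglandin output in healthy cells, and FSP1 also curbs lipid peroxides, so this line might start low and still respond fully. I will rerun both lines with and without erastin and test the line-by-treatment interaction on log PGE2. I will accept rescue if the FSP1 line's own fold change is close to one and clearly smaller than the control line's. To count as release, induced PGE2 must also exceed medium incubated without cells, because dying cells stop clearing oxylipins.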